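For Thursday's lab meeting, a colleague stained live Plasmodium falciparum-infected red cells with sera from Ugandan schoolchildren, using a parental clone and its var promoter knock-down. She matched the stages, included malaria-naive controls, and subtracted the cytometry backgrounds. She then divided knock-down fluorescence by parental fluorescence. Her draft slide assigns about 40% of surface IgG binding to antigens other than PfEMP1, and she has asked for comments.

Taking this ratio is customary, but it counts any PfEMP1 surviving the knock-down as something else, so her 40% may be nearer 20%. She should replace the numerator with binding to a matched SBP1 knockout, which blocks PfEMP1 trafficking, or to mildly digested knock-down cells (10 µg/mL trypsin, 15 minutes, 37 °C, then inhibitor and washing). That dose strips most PfEMP1 variants and reportedly leaves RIFINs, whereas 1 mg/mL removes both. Because the correction is only lightly validated, she should check that binding plateaus across 0, 5 and 10 µg/mL.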